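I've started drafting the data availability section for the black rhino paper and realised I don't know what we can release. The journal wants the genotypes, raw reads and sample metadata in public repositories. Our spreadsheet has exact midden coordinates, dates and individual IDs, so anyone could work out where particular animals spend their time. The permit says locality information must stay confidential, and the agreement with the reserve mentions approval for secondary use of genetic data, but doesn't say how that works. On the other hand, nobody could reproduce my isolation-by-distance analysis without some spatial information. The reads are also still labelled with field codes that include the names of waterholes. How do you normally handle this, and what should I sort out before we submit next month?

The usual solution is to publish what is safe and put the rest under controlled access. Journals routinely allow this for poaching targets, and your permit takes precedence over their policy. I'd work in this order.

1. Write to the reserve and permit authority this week, as approval will be slowest. List the proposed files and ask who approves secondary use, how, and whether open deposition is acceptable. Upload nothing until they agree in writing, because public release makes later approval unenforceable.

2. Ask the editor for an exemption now, quoting the permit and offering confidential reviewer access if authorised.

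3. Assign random sample and animal IDs, keeping the key offline. Remove waterhole names from filenames, read headers, BAM read groups, VCF headers and scripts, then search the final files for every name.

4. Limit public metadata to country and year, plus whatever else is approved. Check maps and supplements too.

5. Keep the isolation-by-distance data restricted. Pairwise distances can be used to reconstruct the midden layout, and shifted coordinates can be matched to the landscape. Publish the code, binned distance summaries and a simulated dataset, and let approved researchers request the real matrix to rerun the test.

6. If approved, deposit reads in ENA or SRA and genotypes in Dryad or Zenodo. Otherwise, use an institutional repository with controlled access and a public DOI. An embargo only postpones release.

Once the arrangements are agreed, you could write: "Reads and genotypes are available at [accessions], and code and summary data at [DOI]. Locations, collection dates and pairwise distances are withheld under permit [number] because of poaching risk. Researchers may request access from [institutional contact], subject to approval by [reserve and authority]."

If approval is still pending next month, ask to submit with a provisional statement. Also check earlier talks, theses and GitHub history for field codes that could link your new IDs back to places.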